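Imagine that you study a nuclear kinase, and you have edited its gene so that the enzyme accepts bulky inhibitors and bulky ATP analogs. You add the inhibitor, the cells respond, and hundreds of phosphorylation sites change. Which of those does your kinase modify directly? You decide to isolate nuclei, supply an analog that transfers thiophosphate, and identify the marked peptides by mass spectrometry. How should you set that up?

You will be tempted to harvest the cells you already have. But successful inhibition tells you little about how much label the kinase will deposit, and you can miss even its best-known substrate. The enzyme may be scarce, or its sites may already carry phosphate. We don't know which, and clearing sites with inhibitor beforehand is untested.

So first express extra tagged, analog-sensitive kinase in your knock-in. Show by immunoblot that its level rose, and by immunoprecipitation that it binds its partner. You may recover several times as many sites, although the evidence is thin.

Prepare at least two replicates, each with about 1 mg of nuclear protein. Your negative controls are wild-type nuclei with analog and overexpressing nuclei with ordinary ATP.

Swell the cells for 15 minutes on ice in 10 mM HEPES pH 7.4, 10 mM KCl, 2 mM MgCl₂ and protease inhibitors. Dounce, spin through 30% sucrose at 1,000 × g for 10 minutes, and wash three times. Resuspend in 2 mL of that buffer with 0.5 mM MnCl₂ and 100 µM 6-PhEt-ATP-γ-S, leaving out ATP and GTP. Rotate for two hours at 30°C and pellet.

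Now check your own system. Alkylate aliquots with p-nitrobenzyl mesylate and blot for thiophosphate ester. The overexpressing line should clearly outshine both the controls and the plain knock-in.

After mass spectrometry, keep sites found in every replicate and no negative control. Look for known substrates. For the polymerase II tail, search the noncanonical repeats, since trypsin cannot cut the consensus ones.

Extra enzyme can hit unnatural targets, so compare your list with inhibitor phosphoproteomics at endogenous levels, also inhibiting any redundant paralog. Confirm key candidates with purified kinase, and never call an undetected protein a nonsubstrate. When can you skip overexpression? You can when the knock-in already labels strongly and specifically and returns known substrates.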